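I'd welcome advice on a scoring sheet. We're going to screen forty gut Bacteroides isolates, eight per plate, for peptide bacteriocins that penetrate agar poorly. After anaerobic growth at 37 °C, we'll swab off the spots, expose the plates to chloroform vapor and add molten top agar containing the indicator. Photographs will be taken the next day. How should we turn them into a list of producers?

Start with the moment when fresh liquid meets material that nothing has fixed in place. A deposit can survive all your preparation and still come away when its surroundings change. Enzymes bound to mineral particles and only lightly crosslinked do this: they withstand ordinary washes, yet escape into a releasing solution, and their activity turns up in the liquid.

In your screen, peptide that hardly enters the agar can remain on top, where the overlay probably picks it up. A sheet that accepts only circles would then lose true producers, while one that credits the nearest spot would list bystanders.

Poor diffusion doesn't confine these peptides to their footprints. Streaks and remote patches can be real activity, and their location doesn't establish who made them. Outline the spots before swabbing, pour consistently, and record where and in which direction you poured. Give the sheet separate columns for footprint clearing, connected streaks and detached patches, with no minimum halo width. Enter "unresolved" for any isolate overlapped by another streak or patch. Then retest candidates singly beside a producer-free plate, taking all eight if the source is unclear, and list only those that inhibit again.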